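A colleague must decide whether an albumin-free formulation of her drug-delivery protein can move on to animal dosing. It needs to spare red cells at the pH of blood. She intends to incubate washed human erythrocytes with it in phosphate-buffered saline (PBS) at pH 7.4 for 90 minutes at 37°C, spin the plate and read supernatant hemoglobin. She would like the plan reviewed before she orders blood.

Most people would clear the carrier if it matched PBS. However, human erythrocytes can reportedly lyse in PBS alone, seemingly less with bovine serum albumin (BSA), so a carrier that lowered this background could conceal its own damage.

She should run PBS and equimolar BSA together. If PBS reads higher, BSA becomes zero only if a second inert protein agrees with it. Otherwise she should report both, counting borderline readings as lysis only if they climb with dose or drop specifically with a mutant or inhibitor. Animal dosing should wait for that plate.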